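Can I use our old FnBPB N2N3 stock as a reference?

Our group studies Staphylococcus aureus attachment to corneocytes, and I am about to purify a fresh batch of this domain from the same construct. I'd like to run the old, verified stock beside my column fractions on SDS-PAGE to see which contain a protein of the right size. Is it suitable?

It is. This domain causes trouble as a blocker: pretreating healthy corneocytes with it can fail to reduce adherence that really depends on FnBPB, which is why ClfB's ligand-sharing domain is used for that job. You are comparing denatured proteins on a gel, where blocking ability has no bearing on the result.

Heat the stock and fractions in the same sample buffer, load them beside a ladder, and stain as usual. Protein from the same construct should migrate to the same position. Use the old stock as your reference and pool the cleanest fractions with a matching band.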